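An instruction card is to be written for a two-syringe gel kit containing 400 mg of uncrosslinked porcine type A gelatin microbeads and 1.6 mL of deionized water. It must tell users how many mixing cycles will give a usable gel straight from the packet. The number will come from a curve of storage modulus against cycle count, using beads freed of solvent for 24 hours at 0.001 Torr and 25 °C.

These beads stiffen only as they hydrate, so a curve of modulus against cycles partly records wetting speed. High vacuum slows wetting roughly sixfold without any heating, and would build an avoidable delay into the card.

1. Change the drying for both test beads and production beads to 24 hours in a thin, ventilated layer at atmospheric pressure, 25 °C and about 25% relative humidity. The card is valid only for powder dried like that used for the curve.
2. Pack without a vacuum finish to preserve fast wetting. Verify any solvent limit separately.
3. Fix bead size and expel trapped air, so that cycle count is the only variable.
4. Mix separate samples at 25 °C and one cycle per second, using counts on either side of 100. Read each immediately at 1 Hz and 0.5% strain, because users will not wait.
5. Reserve vacuum-dried stock for work that allows an hour of soaking, after which it is comparable to soaked air-dried stock.
6. Print the lowest count at which air-dried beads reliably reach the required stiffness.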